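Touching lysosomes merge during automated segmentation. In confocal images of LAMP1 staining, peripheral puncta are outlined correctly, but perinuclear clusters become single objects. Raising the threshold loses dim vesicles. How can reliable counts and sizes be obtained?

Use a seeded watershed, which lets you keep a permissive threshold for dim vesicles while splitting clusters at their intensity peaks.

In Fiji, subtract background with a rolling ball larger than your biggest lysosome, apply a Gaussian blur with a sigma of about one pixel, and make a mask at your current threshold. Run Find Maxima on the smoothed image with Segmented Particles as the output, combine that with the mask using AND, and run Analyze Particles. Tune the prominence against a few hand-counted cells from each condition, then keep it fixed. In CellProfiler, the equivalent is IdentifyPrimaryObjects with declumping by intensity.

Because LAMP1 is a membrane protein, enlarged lysosomes appear as rings and can be split into several pieces. For those, use shape-based declumping or train Cellpose on a few corrected images. Check that the clusters aren't saturated, since clipped peaks cannot be separated. If you reacquire, use 70 to 100 nm pixels and 0.2 to 0.3 µm z steps, then deconvolve and segment in 3D.

Vesicles closer than roughly 250 nm will still merge. Report sizes only for resolved objects, noting that this favours peripheral ones, and give total LAMP1 area and the perinuclear fraction of signal per cell. If exact counts within clusters are essential, use STED or expansion microscopy.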